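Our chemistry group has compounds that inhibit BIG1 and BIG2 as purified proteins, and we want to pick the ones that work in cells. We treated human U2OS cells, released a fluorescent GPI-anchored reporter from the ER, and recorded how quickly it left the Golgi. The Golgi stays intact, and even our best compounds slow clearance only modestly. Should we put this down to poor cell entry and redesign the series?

Your assay could give that result even with excellent inhibition. Without BIG1/2 activity, cargo can still escape in microtubule-dependent tubules, apparently unsorted, and fluorescence loss counts that escape as export.

Before redesigning anything, test vehicle and compounds both with and without 10 µM nocodazole, started four hours before release and maintained. Check that stacks disperse and vehicle-treated cells still export, since this behaviour is known mainly from HeLa cells.

Record for two hours, include all stacks in a Golgi-marker mask, and track arrival separately. Fit the falling signal to F(t) = A·exp(−t/τ) + C, or give the fraction retained if it stays flat. Compare τ(compound)/τ(vehicle) between conditions in independent runs. A modest delay that becomes a block in nocodazole points to an active compound masked by the bypass.

Wash out the compound after 60 minutes to test recovery, and corroborate with knockdown, expecting only a delay. In cells with microtubules, look for excess tubules that mix your reporter with a normally separate cargo. Choose compounds using these results together.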